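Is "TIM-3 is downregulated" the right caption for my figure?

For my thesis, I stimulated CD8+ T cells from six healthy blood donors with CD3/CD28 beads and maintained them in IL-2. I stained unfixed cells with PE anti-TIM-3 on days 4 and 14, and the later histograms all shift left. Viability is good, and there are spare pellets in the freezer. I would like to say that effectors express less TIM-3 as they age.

Accepted answer: Your caption could have the direction backwards. By day 14, these effectors may store most of their TIM-3 where antibody cannot reach it in unfixed cells, so they can look dimmer while containing more.

Lyse those pellets and immunoblot each donor's pair together, keeping the bands within the linear range. Normalize to loading, divide day 14 by day 4, and plot that beside the corresponding background-subtracted flow ratio. The evidence for this reversal comes from few donors, so let your blots decide. Until then, write "surface TIM-3 decreased."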